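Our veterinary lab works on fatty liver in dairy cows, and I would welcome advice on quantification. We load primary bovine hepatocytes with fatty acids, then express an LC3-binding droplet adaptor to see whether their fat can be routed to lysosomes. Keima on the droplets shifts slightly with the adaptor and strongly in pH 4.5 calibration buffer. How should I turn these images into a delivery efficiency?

Identify lysosomal droplets by their surrounding membrane first, then ask how many of them Keima detects. An influx of fat can leave lysosomes less acidic, so your slight shift might hide substantial delivery. About 99% of Keima is in its acidic form in your buffer, but only half is at pH 6.5. The concern comes chiefly from engineered cell lines and needs checking in cow hepatocytes.

1. Collect z-stacks with spectrally separate Keima, tagged LAMP1 and neutral lipid stain. Include a non-LC3-binding adaptor at matching expression. LysoTracker cannot replace LAMP1, because it also needs acid.
2. Call droplets positive above the 99th percentile of background-corrected 560/440 ratios from neutralized cells.
3. Separately for each group, record the positive proportion of LAMP1-wrapped droplets (s), unwrapped droplets (b) and all droplets (p). The lysosomal proportion is (p − b)/(s − b). If s and b are close, count wrapped droplets instead.
4. Look for lysosomal exocytosis by staining intact cells for LAMP1 and assaying cell and medium triglyceride after roughly six hours without serum. Hepatocytes can also secrete lipoproteins, so test whether any extra release requires TRPML1 or SYT7. If it does, your images understate total delivery.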